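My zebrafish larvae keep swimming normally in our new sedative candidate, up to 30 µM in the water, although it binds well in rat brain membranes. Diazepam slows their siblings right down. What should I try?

I would first test whether your candidate blocks diazepam's effect, because that helps separate poor exposure from binding without efficacy. Assuming it binds the benzodiazepine site, pretreat larvae with 30 µM for an hour, then add the lowest diazepam concentration that reliably slows them. Include vehicle, each drug alone, and diazepam plus about 10 µM flumazenil, with 16 to 24 larvae per group and matched DMSO at 0.5% or less. Blockade suggests that it reaches the target but has little net efficacy, deeper sedation suggests weak positive activity, and no change favours an exposure problem.

These are the causes I would consider, likeliest first:

1. Too little reaches the brain. Poor uptake, metabolism, precipitation or sticking to plastic could each be responsible. Look for crystals, try glass vessels, and compare 1, 4 and 24 hours of exposure. For a weak base, buffering the medium near pH 8 can improve uptake. LC-MS of the water and about 30 rinsed larvae will show where the compound goes, although whole-body levels don't prove brain entry.

2. It binds but potentiates weakly or not at all. Affinity alone cannot distinguish a sedative from an antagonist or a compound favouring less sedating subtypes. Test it on α1β2γ2 receptors at EC10 to EC20 GABA alongside diazepam. If it is inactive there, the chemistry needs revisiting. Before redesigning, especially if it is a 4′-halogenated benzodiazepine, run a full curve with 3 µM flumazenil: currents falling below the GABA plus flumazenil baseline would suggest the less likely possibility that inhibition at another site is cancelling its potentiation.

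3. Your assay misses mild sedation. Use larvae at 5 to 7 days, with any required approval, and alternate ten-minute light and dark periods, since the burst of swimming in darkness makes reductions easier to see.

4. It works on rat receptors but poorly on fish receptors. Compare the two in oocytes if exposure and mammalian efficacy both look good.

If it potentiates mammalian receptors well but won't enter larvae, move to a small rodent study of brain levels and locomotion before dropping it.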